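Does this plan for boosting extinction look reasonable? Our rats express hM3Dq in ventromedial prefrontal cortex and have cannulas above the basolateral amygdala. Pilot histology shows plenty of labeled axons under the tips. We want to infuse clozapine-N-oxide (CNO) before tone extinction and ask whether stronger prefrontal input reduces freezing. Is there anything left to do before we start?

**Best answer:** Measure which way transmission moves first. Activating hM3Dq on terminals can suppress release, and at this synapse you should provisionally expect evoked currents to shrink by about a third. Co-express channelrhodopsin, cut amygdala slices without prefrontal cell bodies, and record light-evoked excitatory currents before and during 10 μM CNO. Calculate 100 × (CNO − baseline)/baseline, and repeat in channelrhodopsin-only controls. Call your infusion "activation" only if currents grow while controls stay flat. The evidence is thin, comes from slices, and is mixed across labs, so let your own recordings decide.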